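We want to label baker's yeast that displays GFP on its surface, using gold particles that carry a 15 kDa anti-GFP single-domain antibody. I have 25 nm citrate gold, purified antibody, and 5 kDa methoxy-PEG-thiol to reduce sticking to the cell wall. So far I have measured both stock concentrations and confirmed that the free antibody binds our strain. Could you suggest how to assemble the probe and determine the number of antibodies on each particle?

Most people would first adsorb the antibody and then add PEG-thiol to cover whatever gold remains bare. Unfortunately, overnight exposure to excess thiol, followed by washing, can remove adsorbed antibody to below detection, even from an unsaturated surface. Displacement is the probable reason, and native cysteines are no guarantee against it. The first step below matters most, because a sulfur-ended linker lets you keep roughly half of what you add.

1. Combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with your antibody at 20:1 in HEPES-buffered saline, pH 8.6. Leave it overnight at 4 °C.
2. Add the product to bare gold for two hours at 4 °C. Begin around 50 antibodies per particle, and titrate to avoid aggregation.
3. Backfill with excess methoxy-PEG-thiol overnight at 4 °C, then wash by spinning.
4. Take unmodified antibody through the same procedure, expecting little to remain.
5. Divide the washed sample's absorbance at 450 nm, in a 1 cm cell, by 1.1 × 10⁹ M⁻¹ cm⁻¹ to get particle molarity.
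6. Release the coating with DTT, heat with SDS for 15 minutes at 95 °C, and spin out the gold. Run the supernatant on SDS-PAGE with a fluorescent stain. PEG shifts bands, so use both plain and PEGylated standards. At 25 antibodies each, 10¹² particles would supply about 0.6 µg.
7. Calculate antibodies per particle as (grams of protein / 15,000 g/mol) / moles of particles sampled. For an empty lane, quote the weakest visible standard as the upper limit.

Experience with adsorption is inconsistent between labs, so let your own control settle it. Assaying supernatants before and after backfilling will show where any protein leaves. Measure the loading of every batch.

Finally, compare the probe with PEG-only particles on the yeast itself. Capturing soluble GFP can make a probe look better than it will be on cells.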